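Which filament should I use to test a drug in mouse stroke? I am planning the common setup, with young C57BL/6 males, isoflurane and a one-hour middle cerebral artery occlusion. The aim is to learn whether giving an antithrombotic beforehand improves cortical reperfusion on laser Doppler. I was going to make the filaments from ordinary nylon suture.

Use nylon coated with collagen. Round the end of a 6-0 filament with heat, give it repeated dips in 1 mg/ml Chronolog collagen suspension, and air-dry it. Your target is about 5 µg of added weight.

Ordinary suture lets the controls do too well. They get back roughly 85% of baseline flow untreated, so an effective compound can look useless. After a coated filament they get back about a third. They also develop infarcts around twice the size, so plan their care accordingly.

Check that the Doppler signal goes below 20% of baseline, pull the filament after the hour, and compare drug with vehicle for another hour.

Blocking cathepsin G in advance prevents some of the lost flow, but don't count on the same from standard antiplatelet drugs or later dosing. The loss itself is probably due to thrombi, with tip-related damage as the other candidate. So coat the filaments for both groups, and back any antithrombotic claim by showing brain thrombi in controls and fewer after treatment.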